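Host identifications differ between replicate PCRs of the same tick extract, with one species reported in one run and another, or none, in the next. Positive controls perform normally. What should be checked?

Check first whether there is enough host DNA to amplify reproducibly. With only a few degraded copies, each aliquot receives different molecules or none, and a strong positive control won't reveal this. Dilute that control to roughly 1 to 10 copies per reaction in tick extract and run several replicates. Similar dropout supports this explanation. A target under about 150 bp, a smaller elution volume and more template all help.

Next, look at which species appear. Sporadic human, cow, pig, chicken or positive control sequences suggest contamination. Run at least eight water controls plus extraction blanks. If they amplify, replace reagents, including any BSA, and separate setup from PCR products.

Inhibition can explain the blanks, particularly in engorged ticks. If a 1:10 dilution works better, or spiked control DNA amplifies poorly, dilute or repurify the extract.

Finally, inspect the sequences. Double Sanger peaks suggest mixed templates, which amplicon sequencing can separate. Switching between close relatives may just reflect short reads or reference gaps, so report those at genus level. In questing adults of three-host ticks, two species may both be real, since larval host DNA can persist alongside the nymphal meal. This may not hold for your ticks, so confirm each host with a specific assay and keep both if they repeat, without assigning either to a stage.

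For the dataset, run three replicates per extract and accept a host only when it appears in at least two and is absent from the blanks. Report the rest as unidentified, and if that leaves too few, switch to species-specific qPCR for the likely hosts.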